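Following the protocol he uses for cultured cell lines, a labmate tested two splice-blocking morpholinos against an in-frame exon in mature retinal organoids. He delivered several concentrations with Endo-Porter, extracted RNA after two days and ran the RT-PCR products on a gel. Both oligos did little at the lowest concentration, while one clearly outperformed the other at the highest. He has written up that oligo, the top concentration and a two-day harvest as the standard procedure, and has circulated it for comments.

The pilot is useful for choosing an oligo, but it should not set the concentration or the harvest date. Cell lines encourage the assumption that skipping peaks within days. In mature organoids, a low dose can instead gain effect throughout the first month, so he is probably accepting tissue damage to obtain something that patience would provide. The procedure should be revised as follows.

1. Keep the short series for ranking oligos against the donor and acceptor sites. A winner may emerge only at concentrations unsuitable for longer work.

2. Let a toxicity measure, such as lactate dehydrogenase release, determine the working concentration. Begin around 10 µM even if the band is faint, and expect increasing damage from about 25 µM.

3. Make the central experiment a comparison of one dose with weekly doses over four weeks or more. Plan on roughly a third of transcripts skipped with the former and a little over half with the latter. Match control oligos to both schedules, and document feeding, which determines how long a dose stays available.

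4. Report 100 × skipped / (skipped + full-length) at each collection. Controls must be equally old, because exon usage changes with maturation.

5. Do not call the final point a peak if it is the highest. Sample later if the peak matters, and lengthen or repeat treatment before strengthening it.

6. Validate the gel by quantitative PCR for the exon-containing transcript. With almost complete initial inclusion and unchanged total transcript, its percentage drop should resemble the skipping percentage.

7. Leave morphology until about the fourth week, and measure total mRNA and protein. An in-frame skip can still deplete protein, so an exon-specific claim needs an all-isoform knockdown for comparison.

These expectations rest on sparse evidence, and his time course must test them. He should not assume that they extend to proliferating cells, different chemistries or delivery systems, or transcripts cleared by nonsense-mediated decay.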